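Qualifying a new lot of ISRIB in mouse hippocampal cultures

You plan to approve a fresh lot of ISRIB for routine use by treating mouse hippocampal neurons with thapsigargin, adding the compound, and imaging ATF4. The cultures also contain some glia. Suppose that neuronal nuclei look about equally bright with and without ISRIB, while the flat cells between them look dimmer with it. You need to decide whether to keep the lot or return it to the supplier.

The dimming of the flat cells is the useful clue, because it suggests that the compound is active. Embryonic rat cortical cultures show this split with 100 nM thapsigargin and 500 nM ISRIB. ATF4 falls in their non-neuronal cells and hardly moves in their neurons, even though those neurons recover part of their protein synthesis. Bright neuronal nuclei are therefore poor grounds for rejecting a lot.

That behavior is not established for mouse hippocampal neurons, and laboratories do not all get the same result. Find out what your cells do by adding a translation measurement.

1. Set up vehicle, thapsigargin, and thapsigargin with the new lot, all from one preparation. Give each condition separate sister wells for the two assays.
2. After five hours, move the translation wells into methionine-free medium containing 50 µM homopropargylglycine for 30 minutes. Fix, attach a fluorophore by click chemistry, and quantify neuron by neuron. This is the step that can reveal activity the original stain would miss.
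3. At six hours, fix the other wells and stain for MAP2 and ATF4. Score nuclear ATF4 separately in MAP2-positive and MAP2-negative cells, since a whole-well value blends them.
4. Confirm that thapsigargin lowers labeling and raises ATF4 relative to vehicle. Then compare the stressed wells with and without ISRIB.

If labeling rises and neuronal ATF4 falls, both assays report the drug. If labeling rises while neuronal ATF4 holds, the drug is acting and the stain is overlooking it. Do not require a return to the vehicle level, because partial recovery counts. If neither output moves, test the stock in HEK293 cells, where 500 nM ISRIB suppresses the ATF4 induced by 100 nM thapsigargin.

Keep the lot if it lifts translation in your stressed neurons, and use both assays when qualifying the next one.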